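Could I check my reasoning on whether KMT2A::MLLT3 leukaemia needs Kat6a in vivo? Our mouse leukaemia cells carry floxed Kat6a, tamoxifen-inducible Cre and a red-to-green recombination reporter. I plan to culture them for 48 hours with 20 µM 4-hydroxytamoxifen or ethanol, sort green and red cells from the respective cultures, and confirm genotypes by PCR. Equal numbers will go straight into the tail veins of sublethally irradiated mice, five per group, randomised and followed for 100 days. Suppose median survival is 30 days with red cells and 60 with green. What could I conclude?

Your green cells differ from the red ones in three ways: they have lost Kat6a, spent two days in 20 µM 4-hydroxytamoxifen, and had active Cre in their nuclei. Ethanol controls only for the solvent, and PCR confirms deletion without showing that it caused the delay.

The drug concentration worries me most. Recombination usually needs roughly 0.1–1 µM, whereas 20 µM is in the range where 4-hydroxytamoxifen disturbs mitochondria and membranes and can kill leukaemia cells independently of oestrogen receptors. Activated Cre can add DNA damage at cryptic loxP sites, to which blood-lineage cells are sensitive. Sorting can remove dead cells, but stressed or differentiating cells will pass through, and you inject them with no recovery period. Equal cell numbers therefore needn't contain equal numbers of leukaemia-initiating cells.

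Could that account for 30 days? At a rough doubling time of two to three days in vivo, a tenfold loss of engrafting cells would add seven to ten days, and a hundredfold loss two to three weeks. Explaining the whole delay would take a thousandfold loss or more, or lasting damage to growth. Toxicity might not explain everything, but it could plausibly supply a substantial share.

You could conclude that the combined treatment delays leukaemia, but not yet that the leukaemia needs Kat6a in vivo. I would titrate down to the lowest effective dose, allow a few days of recovery, and put Kat6a wild-type KMT2A::MLLT3 cells carrying the same Cre and reporter through identical treatment, sorting and transplantation. A delay in floxed cells clearly beyond that in these controls would implicate Kat6a. Genotype the eventual leukaemias too, since outgrowth of undeleted cells would support a requirement, whereas fully deleted disease would show it isn't absolute. To test maintenance separately from engraftment, induce deletion after disease is established, again with the Cre-only control.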